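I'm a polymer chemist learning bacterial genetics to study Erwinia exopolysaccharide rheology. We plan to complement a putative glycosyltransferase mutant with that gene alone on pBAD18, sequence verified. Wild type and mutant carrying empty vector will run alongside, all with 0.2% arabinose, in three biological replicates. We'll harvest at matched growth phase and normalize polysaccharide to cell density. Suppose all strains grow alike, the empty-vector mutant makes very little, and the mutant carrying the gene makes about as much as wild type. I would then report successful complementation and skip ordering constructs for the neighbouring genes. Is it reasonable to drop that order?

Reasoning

The reason to order neighbouring genes would be that the mutation might cause the defect through something other than the targeted gene. Polysaccharide genes often share an operon, so disrupting one can reduce expression of those downstream. An unrelated mutation elsewhere could also be responsible. In either case, however, supplying the glycosyltransferase gene alone should leave the defect largely uncorrected. Recovery to about the wild-type level indicates that the neighbours are expressed well enough to support production.

Arabinose could alter polysaccharide yield by acting as a carbon source, and carrying a plasmid could alter physiology. Both are controlled here, because every strain receives the same inducer and vector backbone, and the empty-vector mutant still makes very little. That low value also argues against residual arabinose being mistaken for product. Similar growth, matched harvests and normalization make a biomass artefact unlikely.

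Expression from a multicopy plasmid could conceivably compensate for a different defect. Yet the gene supplied is the very one that was mutated, and an excess of one glycosyltransferase is unlikely to replace a missing transferase of different specificity or an export protein. Restoration of the missing function is much the simpler explanation. The claim supported is that this gene is needed for normal polysaccharide production under these conditions. Its exact enzymatic activity and the polymer's chain length are separate matters that the neighbouring constructs would not settle.

Yes, given those results, it is reasonable to report successful complementation with high confidence and drop the order.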